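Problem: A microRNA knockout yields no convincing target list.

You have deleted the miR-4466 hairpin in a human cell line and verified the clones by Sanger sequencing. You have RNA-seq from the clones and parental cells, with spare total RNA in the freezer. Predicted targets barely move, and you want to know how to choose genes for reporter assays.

Before relaxing your thresholds, confirm that the microRNA is gone. Besides its chromosome 6 annotation, miR-4466 matches transcribed ribosomal repeats, which older assemblies mostly lack and your deletion leaves intact. Query a telomere-to-telomere assembly with the mature sequence, treating hits as possible sources only. Then assay mature miR-4466 in clones, parental cells and a synthetic RNA pool without the target. If clones read at blank level, proceed with target selection. If substantial RNA remains, unchanged genes may still be targets. Reports on production from these repeats are inconsistent, so test every clone.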